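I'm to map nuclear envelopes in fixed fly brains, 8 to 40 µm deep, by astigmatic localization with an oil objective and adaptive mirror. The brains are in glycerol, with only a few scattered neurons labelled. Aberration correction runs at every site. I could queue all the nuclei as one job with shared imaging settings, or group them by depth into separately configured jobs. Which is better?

Background haze is the usual fear in whole brains, but such sparse labelling should keep it low. Shared settings, though, assume that height is encoded equally well everywhere. Where correction leaves a residue that grows with depth, the same imposed spot shape carries less and less information.

In brain slices, that residue is higher-order spherical aberration, and it suppresses ellipticity. I suspect that fly brains will behave similarly, so my deepest envelopes could break into flattened bands.

I'll use separate jobs, giving the deeper ones more astigmatism. For each depth, I'll simulate the point spread function with only our correctable modes removed, and select the amplitude that reproduces our coverslip curve of wx − wy against z. That goes on after mirror optimization. Since this tissue is new to me, I'll first try known stage steps at 40 µm, which should give matching z shifts once scaled for focal shift.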